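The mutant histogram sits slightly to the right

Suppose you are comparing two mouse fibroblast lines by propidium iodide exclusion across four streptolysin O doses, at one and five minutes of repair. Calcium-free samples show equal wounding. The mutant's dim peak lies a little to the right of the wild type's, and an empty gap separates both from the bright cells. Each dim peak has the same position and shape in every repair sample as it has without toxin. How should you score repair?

Most people would put a gate in the gap between the dim and bright peaks, and here that is correct.

That gate can mislead when toxin treatment pushes the dim peak rightward or produces intermediate staining. Cells that are probably still slightly leaky then get counted as repaired. This is seen in some labs and not in others, so the check is to overlay each line on its own toxin-free sample.

Your samples already pass that check. The mutant's offset is just as large without toxin, which makes it baseline fluorescence. Wounding adds no signal to the dim population, and no cells lie between the peaks. A tight gate borrowed from untreated wild-type cells could actually label intact mutant cells as leaky.

Account for the baseline by using each line's own untreated sample as its reference, and confirm that the gate clears both dim peaks. For each dose and time, divide the number of cells below the gate by the total analyzed. Note the baseline offset in your record, and report the valley-gated percentages.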